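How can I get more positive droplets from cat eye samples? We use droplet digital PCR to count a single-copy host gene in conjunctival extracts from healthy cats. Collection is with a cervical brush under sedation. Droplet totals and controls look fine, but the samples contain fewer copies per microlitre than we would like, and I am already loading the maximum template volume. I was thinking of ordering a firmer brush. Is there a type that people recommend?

Try a small flocked swab first. On healthy feline conjunctiva it can provide around five times the host DNA of a cervical brush. Firmness mainly loosens cells, whereas your droplets only count DNA that was also picked up and released into the extract. Better fit and release are plausible, though unproven, reasons for the swab's advantage.

Few devices and extraction methods have been checked, so verify it in your workflow:

1. Use both devices on every cat, allocating eyes randomly. Leave out infected cats and those with inflamed eyes.
2. Keep storage, extraction, elution and template volumes identical.
3. Measure in duplicate and calculate d = log₂(swab copies/brush copies) for each cat. One unit corresponds to one ideal qPCR cycle.
4. Include about 8 × SD² + 2 cats for 80% power to detect a doubling, where SD is the standard deviation of d.
5. Check normality, test d against zero with a t-test, and report 2^(mean d) with its confidence interval.

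Extra host copies alone will not establish better detection of infection.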